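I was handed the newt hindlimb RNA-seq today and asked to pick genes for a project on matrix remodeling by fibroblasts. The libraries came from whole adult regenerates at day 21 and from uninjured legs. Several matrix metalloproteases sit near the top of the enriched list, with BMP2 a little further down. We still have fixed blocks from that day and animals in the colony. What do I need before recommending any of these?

Nothing in these counts points specifically to fibroblasts. Newt red cells keep their nuclei, express BMP2 and several metalloproteases, and pile up in blastema vessels. My list could partly reflect extra blood. That idea rests on one species, with mixed results elsewhere, so I should test it here.

I'll run whole blood beside both tissues. If it's positive, I'll remove leukocytes by washing on a 15 µm mesh and spinning the retained cells through 30% Ficoll at 100 g for 20 minutes. After inspecting purity under the microscope, I'll reassay, with no-RT controls to catch genomic DNA.

The blocks matter most. I need in situ hybridization, autofluorescence controls and clearly identified vessel walls, since DAPI alone won't tell me whether a positive cell is resident.

I can also divide the target-to-adult-globin ratio in purified red cells by the tissue ratio, on a linear scale. That estimates their share, but it's unvalidated, and local red cells may differ from circulating ones.

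For now, I'll write "enriched in whole regenerates, possibly from accumulated erythrocytes or resident cells."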